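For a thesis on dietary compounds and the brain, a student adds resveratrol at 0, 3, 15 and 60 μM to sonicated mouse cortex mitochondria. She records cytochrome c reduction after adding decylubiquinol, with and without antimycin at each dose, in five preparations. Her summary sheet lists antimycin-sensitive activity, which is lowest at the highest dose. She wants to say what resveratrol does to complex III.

**1. What is the customary reading, and where does it fail?**
A smaller antimycin-sensitive rate is normally called inhibition. That assumes equal background in the working and blocked cuvettes. Resveratrol is redox-active and may compete for the enzyme's substrates, so the blocked rate can increase while the total stays put.

**2. How should she reanalyze her recordings?**
She should graph the total (T), the blocked rate (B) and S = T − B against dose on one absolute scale. Next she should calculate changes from vehicle within each preparation, with confidence intervals across preparations. Since ΔS = ΔT − ΔB, this locates the loss. A decline in T with B constant favors inhibition. An imprecise ΔT cannot show that the total was unaffected.

**3. What follows if only B increased?**
She should report that increased background lowered the calculated activity, and that inhibition has not been shown. The mechanism and dose threshold are poorly established, so she should test resveratrol without mitochondria against each substrate and both together. Measuring oxygen consumption can check for inhibition concealed by the side reaction.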